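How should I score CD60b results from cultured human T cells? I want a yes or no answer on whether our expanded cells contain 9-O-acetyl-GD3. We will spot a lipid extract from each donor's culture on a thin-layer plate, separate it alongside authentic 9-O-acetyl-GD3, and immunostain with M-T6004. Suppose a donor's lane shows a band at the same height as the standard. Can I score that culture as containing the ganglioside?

You can. The time to hold back is when the evidence is whole-cell staining or a lysate blot. Antibodies of this kind bind glycoproteins as well as the ganglioside, including in T cells, so proteins may account for some cell staining. In your assay, lipid extraction and chromatography exclude the proteins before the antibody is added. A reactive band running with the authentic standard can be read in the normal way.

Here is how I would set it up.

1. Harvest equal numbers of cells from each culture and wash away the medium. Take a tube without cells through the whole preparation as a blank.

2. Extract with chloroform and methanol, discard the insoluble residue, and prepare a desalted ganglioside fraction. Above all, keep the samples away from alkali. A saponification step would remove the O-acetyl group and could make every donor look negative.

3. Spot equal cell equivalents, putting the standard on both sides of the donor lanes so that an uneven run is easy to see. Prepare a second plate for the isotype control.

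4. Run both plates in an equilibrated tank with your usual neutral ganglioside solvent, and let them dry completely.

5. Apply the plastic coating used for overlays and block with albumin. Incubate with M-T6004 or the control antibody, followed by the appropriate labeled secondary, washing after each incubation.

6. Develop the signal. For each band, divide its distance from the origin by the distance traveled by the solvent front, and compare that value with the standard's. The standard should be clearly visible, with no corresponding band in the blank or on the control plate.

Record lanes without a band as "not detected at this loading", and score every culture with a matching band as containing 9-O-acetyl-GD3.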